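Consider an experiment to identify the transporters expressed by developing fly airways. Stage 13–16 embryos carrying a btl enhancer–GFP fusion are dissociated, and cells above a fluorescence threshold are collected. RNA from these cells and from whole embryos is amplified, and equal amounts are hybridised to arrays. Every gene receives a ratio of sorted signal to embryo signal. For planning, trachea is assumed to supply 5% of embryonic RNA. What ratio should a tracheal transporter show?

Let trachea supply a fraction f of embryo RNA and a fraction p of sorted RNA. A transcript exclusive to trachea, with abundance a there, has abundance af in the embryo and ap in the sort. Its ratio is therefore p/f. With f = 0.05, a pure sort gives 20.

However, collection depends on brightness alone. If all the tissues passing the gate supply a fraction L of embryo RNA and are recovered equally, then p = f/L, and the ratio becomes 1/L. The same holds for a transcript exclusive to any other fully collected tissue. Broad labelling thus shrinks the ratio and makes the labelled tissues indistinguishable.

For btl, L includes cells of the amnioserosa, lateral ectoderm and endoderm as well as trachea and midline. Removing the midline term leaves three unwanted terms, so a gut transporter can still score like an airway one. In practice, expect trachealess to be nearer 2 than 20. That figure is tentative and also reflects gating and measurement.

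The procedure follows from these relations.

1. Bring L towards f by choosing a more restricted enhancer, or two labels whose only common tissue is trachea.

2. Establish what contributes to L by imaging the chosen construct across whole embryos, at high gain, at all four stages.

3. Measure pilot ratios by qPCR at several thresholds, using markers for trachea, each other fluorescent tissue and a nonfluorescent one.

4. Compare them. An unlabelled tissue should approach zero, so its persistence suggests carryover that a higher threshold may reduce. Off-target ratios equalling the tracheal ratio call for a new label. Do not solve for p from trachealess, because expression elsewhere and array compression both depress its ratio.

5. Audit the arrays in 0.5-unit log2 signal intervals, counting genes whose in situ pattern is tracheal, ubiquitous, elsewhere or blank. Blanks may be false negatives.

6. If ratios remain small, attribute the profile to reporter-positive cells and locate each transporter by staining.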